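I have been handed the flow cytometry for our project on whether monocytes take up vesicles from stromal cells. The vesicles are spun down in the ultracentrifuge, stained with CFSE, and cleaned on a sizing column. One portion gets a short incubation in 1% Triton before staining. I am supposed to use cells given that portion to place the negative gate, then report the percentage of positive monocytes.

My gate would depend on that portion being free of labeled particles, and nobody has checked. CFSE reacts with protein, and the column passes large objects into the vesicle fractions. Resistant vesicles or aggregates could leave these cells as bright as the untreated group, so my gate would hide most of the signal. The direct evidence is thin and comes from imaging one EV source, but a cytometer would detect the same material.

First, I will estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count, assuming 100 nm vesicles. Two or three may be marginal, so I will pilot larger volumes and longer exposures.

Second, and most importantly, I will compare both eluates by particle count, fluorescence, and electron microscopy. Bilayers after treatment mean lysis was incomplete. Fluorescent particles without bilayers point toward aggregates, and I would try a density gradient. Neither adjustment is guaranteed to work.

Third, I will run buffer, dye-only, and identically processed unconditioned medium to test autofluorescence, dye carryover, and serum particles. These will set my gate, although they cannot exclude aggregates from the stromal cells.

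Fourth, I will dose equal eluate volumes from equal starting material, since matching particle counts afterward would cancel any loss. A dilution series will tell me whether I could detect a substantial drop.

Fifth, I will exclude debris and calculate 100 × (treated − dye-only) / (untreated − dye-only) from cellular fluorescence intensity, with a confidence interval across independent preparations. A nonsignificant difference could still conceal a partial reduction.

If little remains, I can describe the source as detergent-sensitive. If most remains, vesicle uptake is neither established nor disproved, and I will report the percentage of monocytes carrying CFSE-labeled material.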